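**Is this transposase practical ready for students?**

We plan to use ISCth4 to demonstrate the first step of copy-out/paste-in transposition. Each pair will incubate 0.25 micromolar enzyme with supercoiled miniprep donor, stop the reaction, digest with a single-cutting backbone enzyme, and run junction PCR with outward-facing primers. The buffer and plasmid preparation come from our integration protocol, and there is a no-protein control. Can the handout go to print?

**Best answer**

Not yet. You have borrowed the setup for one stage of a pathway to demonstrate a different stage. Sharing an enzyme does not mean that two stages share their requirements, and DNA prepared ideally for the later one can be a poor substrate for the earlier one.

In your handout, the borrowed item that matters is the supercoiled plasmid. Your students will probably get two empty lanes and decide that their enzyme is dead or their pipetting is bad. The digest offers no protection where it stands, because by then the chance to form junctions has passed.

ISCth4 has opposite preferences at these two steps. Integration goes much faster into a supercoiled target, whereas Figure-eight junctions show up only with linearized donor. Nobody has established why, and this rests on one donor construct, so rehearse with yours before the class.

Move the digest to the start. Cut once in the backbone, keeping both transposon ends and their flanking DNA, clean up the DNA, and only then add transposase. Give each pair this linear donor as the main reaction, the same donor without protein as a control, and an equal amount of supercoiled donor for comparison. Keep the digest after the reaction for that last tube, so that all three enter PCR as linear DNA.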